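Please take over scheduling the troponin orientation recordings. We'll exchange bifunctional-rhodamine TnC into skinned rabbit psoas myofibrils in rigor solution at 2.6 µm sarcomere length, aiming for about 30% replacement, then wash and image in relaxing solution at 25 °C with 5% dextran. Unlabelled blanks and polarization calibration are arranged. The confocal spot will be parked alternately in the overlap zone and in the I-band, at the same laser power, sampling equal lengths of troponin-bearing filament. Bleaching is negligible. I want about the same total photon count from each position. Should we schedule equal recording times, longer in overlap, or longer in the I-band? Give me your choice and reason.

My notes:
With equal filament lengths, equal power and no bleaching, I am sampling about the same number of troponin sites at each position. Equal times would follow if those sites were equally labelled and each probe equally bright. But 30% replacement is an average over the sarcomere, so I need to think about where the label goes.

Geometry seems harmless. At 2.6 µm, with thick filaments about 1.6 µm long, each half sarcomere has roughly 0.5 µm of I-band and 0.6 µm of overlap. Spillover from a confocal spot would soften a contrast without reversing it. Dextran compresses the lattice, but the sampled filament length is already matched. Probe orientation could alter the counts, although in relaxing solution both zones should be switched off, and summing the polarization channels should leave only a modest difference.

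The exchange itself is less even. In rigor, myosin heads bind throughout the overlap zone, displace tropomyosin and favour the state in which TnC grips TnI more tightly. Labelled TnC can only enter once native TnC has left, so replacement should be slower there than in the I-band, which has no attached heads. Stopping at 30% preserves that kinetic bias. Relaxing afterwards detaches the heads, but with free TnC washed away I expect little redistribution.

Could the bias run the other way? If we were exchanging whole troponin, I would expect so, because activation loosens the hold of TnI on actin and helps the complex leave. Tighter binding could also favour overlap if we were refilling previously emptied sites with scarce TnC. Here, though, we are swapping the single subunit at occupied sites, so its release should set the rate, leaving the I-band brighter. Not every lab finds that labelling pattern, however.

I will schedule longer recordings in overlap. I am fairly confident of the direction, much less so of the size, so I will use the count rates from the first few myofibrils to set the ratio of recording times.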